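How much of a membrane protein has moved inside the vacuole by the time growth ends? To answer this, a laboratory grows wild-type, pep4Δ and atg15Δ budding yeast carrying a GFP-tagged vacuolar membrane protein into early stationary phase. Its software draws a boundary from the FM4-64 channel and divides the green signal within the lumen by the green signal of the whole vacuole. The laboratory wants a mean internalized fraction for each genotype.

The fraction is meaningful only if the red boundary is the vacuole. FM4-64 arrives there by way of the plasma membrane and endosomes, and the 30-minute chase that serves in log phase must become about 3 hours in early stationary wild type. Delivery in pep4Δ and atg15Δ cells is slower again and often unfinished at 3 hours. The software may then outline the whole cell and count the true vacuolar rim as lumen, creating a false difference between genotypes. Establish the chase for each strain before calculating anything.

1. Fix the culture age for imaging. About 32 hours after dilution to OD600 0.2 is workable in synthetic glucose medium with casamino acids at 30 °C, but check your growth curves.
2. Prepare cell-free spent medium from each culture for its pulse, washes and chase. Fresh medium can inhibit the internalization being measured.
3. Stain pilot samples with 2 µM FM4-64 for 5 minutes, wash, and incubate at 30 °C.
4. Inspect wild type at about 3 hours and each mutant at 3, 4 and 5 hours. Record the fractions with clear rims and with surface or punctate dye, checking rims against transmitted light.
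5. Select the shortest chase that reliably identifies the vacuole in each strain.
6. In the main experiment, stagger the pulses so that all chases end at the chosen age, because turnover continues throughout. Add a wild-type sample at the longer chase.
7. Where labelling stays incomplete, draw boundaries from transmitted light or an independent marker. Validate any protein marker, since many enter the lumen at this stage.
8. Subtract background and calculate lumen GFP / (lumen GFP + rim GFP) for each cell. Average within each culture, and report the incompletely labelled fraction beside each genotype's mean.

Three hours is a working condition based on limited qualitative evidence, and the cause of the delay is unknown. Neither longer chases nor stronger pulses are known to give clean mutant labelling, so let the pilot decide whether red boundaries are usable.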